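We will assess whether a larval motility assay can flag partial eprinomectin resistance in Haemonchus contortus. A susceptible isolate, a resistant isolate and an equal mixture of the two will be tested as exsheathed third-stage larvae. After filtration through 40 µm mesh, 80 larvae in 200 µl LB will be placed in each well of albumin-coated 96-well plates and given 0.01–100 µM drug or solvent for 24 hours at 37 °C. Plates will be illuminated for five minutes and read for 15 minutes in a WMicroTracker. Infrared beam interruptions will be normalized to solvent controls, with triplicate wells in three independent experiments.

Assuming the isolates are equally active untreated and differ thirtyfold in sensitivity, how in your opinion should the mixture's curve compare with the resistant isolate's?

The instrument counts larvae moving through infrared beams, so I am reading total activity in the well. If the isolates are equally active and move independently, the mixture should give the average of their normalized responses at each dose.

My main question is whether 80 larvae could saturate that count. If 40 active larvae gave nearly the same signal as 80, paralysing the susceptible half would go unnoticed and the mixture would resemble the resistant isolate. That would require the beams to be interrupted much of the time. These larvae are under a millimetre long and only about 20 µm wide, and the narrow beams sample little of the well, so severe saturation seems unlikely. Mild compression might lift the middle of the curve from 50% to roughly 60%, which would preserve the distinction. Untreated wells of 40 and 80 larvae would measure this directly.

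I also consider whether residual twitching could pass for a resistant subpopulation. With no resistant larvae present, I would see the susceptible isolate's single decline to its own floor. Twitching would hide the resistant half only if that floor were very high, and the pure susceptible wells will show how much it contributes.

I therefore expect the mixture's curve to lie below and to the left of the resistant curve, between the two pure isolates. It should fall first as susceptible larvae stop, pass through a shoulder near half of the drug-sensitive activity, and converge with the resistant curve at high doses. With slopes near one, it may simply look broad and shallow. A single fitted IC50 should be near the geometric mean, roughly five- to sixfold below the resistant value, although a two-component fit describes it better. Excess motility over the susceptible isolate at intermediate doses is what flags partial resistance.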